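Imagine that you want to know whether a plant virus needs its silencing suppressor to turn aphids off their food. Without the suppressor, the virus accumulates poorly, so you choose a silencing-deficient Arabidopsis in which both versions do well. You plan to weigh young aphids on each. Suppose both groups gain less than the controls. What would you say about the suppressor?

A small aphid may have eaten too little, or it may have eaten plenty and failed to thrive. Your balance gives the same reading either way.

Both things happen with Myzus persicae US1L on dcl2/4 plants carrying cucumber mosaic virus Fny. Without the suppressor, the virus deters feeding, just as intact virus does in normal plants. With it, the aphids keep feeding, grow badly and fail to bounce back, which hints at toxicity. For other systems, take that as your reason to check.

So set up mock, intact and deletion treatments in both hosts, all at once, and measure the titers. Weigh two dozen or more day-old nymphs per treatment, wait five days, and weigh again. Divide the change in natural log weight by five. Now move them all to healthy normal plants, and see whose growth rate returns to that of their own transferred mocks. Also record feeding electrically for twelve hours, using about fifteen adults per treatment.

Then call the suppressor unnecessary in that host only if the deletion reproduces what intact virus does in normal plants.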